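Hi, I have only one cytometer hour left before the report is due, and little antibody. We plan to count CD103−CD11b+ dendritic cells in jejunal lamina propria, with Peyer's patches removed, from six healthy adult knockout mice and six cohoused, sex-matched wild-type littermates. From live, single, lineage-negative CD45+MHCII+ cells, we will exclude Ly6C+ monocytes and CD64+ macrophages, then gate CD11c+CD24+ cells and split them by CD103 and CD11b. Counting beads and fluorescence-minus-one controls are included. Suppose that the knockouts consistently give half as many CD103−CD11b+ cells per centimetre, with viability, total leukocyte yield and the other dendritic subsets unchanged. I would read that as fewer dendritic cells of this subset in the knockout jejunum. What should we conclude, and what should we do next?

Before accepting that reading, I would ask what else could halve this count. Poorer digestion or greater cell death in the knockouts should also affect viability, total yield or the other dendritic subsets, and all are unchanged. The same observations argue against a bead error or a difference in tissue length, since either would scale every population together. Using counts per centimetre also avoids an apparent fall caused by another population expanding.

Could the missing cells be macrophages or monocytes? That is the usual weakness of the CD103−CD11b+ gate, but you exclude CD64+ and Ly6C+ cells and then require CD24. Eosinophils can carry CD11b, CD11c and CD24, but the MHCII requirement should remove most of them. Could the cells simply have gained CD103 or lost CD11b? They should then appear in another subset. A small transfer might be hidden in a larger population, but nothing points to it, and there would still be fewer cells with the phenotype you defined.

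Removing Peyer's patches leaves microscopic lymphoid follicles behind, so the preparation cannot tell you exactly where the cells sat. That does not undermine a statement about the jejunum. Selective difficulty in releasing this one subset is conceivable, but there is no stated reason to suspect it in healthy tissue with otherwise matching recovery. Cohoused, sex-matched littermates also make background and microbial exposure unlikely explanations.

None of these alternatives is strong enough to justify spending your remaining antibody on an extra control. With a consistent twofold difference across six mice per group, I would be fairly confident in your reading. Use the hour for the panel exactly as planned. If the result is as you describe, report that knockout jejunal lamina propria yields about half as many CD103−CD11b+ dendritic cells per centimetre, supporting a selective reduction in that subset, and show the individual mice with the effect size and its interval. Whether the cause is development, survival or migration can wait until after the report.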